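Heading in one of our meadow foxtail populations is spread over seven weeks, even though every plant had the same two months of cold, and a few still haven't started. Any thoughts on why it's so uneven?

My best bet is that two months of cold was only just enough for this population. Meadow foxtail is outcrossing, so individuals differ in how much induction they need. After a marginal treatment, the easily induced plants head promptly, while the rest straggle or stay vegetative. It would fit if the late plants also have only one or two heads each. Next time I'd give 12 weeks at about 6 °C with 8 to 10 hour days, since short days contribute to induction as well as cold.

The next possibility is that plants went in at different sizes, as small seedlings and young tillers respond poorly. Suspect this if the late ones were the smallest. Growing them for six to eight weeks beforehand, until all have several strong tillers, should help.

Conditions after chilling could also stretch things out, particularly short natural days or patchy lighting. Check whether lateness follows position on the bench or in the cold room. Aim for at least 16 hours of light at 15 to 18 °C, and rotate the pots weekly.

Some spread will simply be inherited earliness, especially in a wild collection. To separate that from incomplete induction, divide about five early and five late plants and give matched pieces 8 or 12 weeks of cold, timed to come out together. If the longer treatment closes the gap, induction was the limit. If the late plants head freely but remain late, it is their natural timing, and you can synchronize them for crossing by bringing them out first.

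For those that haven't started, slit two or three of the largest tillers and look at the tips under a dissecting microscope. A young head means you only need to wait, while a vegetative tip this late calls for another full cold treatment. If you're multiplying seed, keep the late plants in and bulk similar amounts from each parent, or you'll select for earliness.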